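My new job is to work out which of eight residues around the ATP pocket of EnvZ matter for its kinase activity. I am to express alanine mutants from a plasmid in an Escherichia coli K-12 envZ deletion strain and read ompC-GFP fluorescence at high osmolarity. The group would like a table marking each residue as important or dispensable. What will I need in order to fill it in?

"Dispensable" is the entry I could get wrong. In Vibrio harveyi, plasmid-expressed CqsS mutants can give a full reporter response even though the purified proteins make only faint autophosphorylation bands. I don't know that EnvZ behaves this way, but fluorescence alone won't let me exclude it.

So the main addition is biochemistry on every normal-looking mutant. I'll purify each beside wild type and a mutant lacking the phosphorylated histidine, incubate equal amounts with [γ-32P]ATP, and compare bands on one gel. That means membrane-protein preps and radiolabel, which I should book now. It will describe the purified enzymes, leaving their activity in cells unmeasured.

I'll also see whether my reporter separates a known weak mutant from wild type, with the inactive one as a control. If it doesn't, I'll try lower expression, which may or may not help. Mutants with no reporter response get a western blot.

Normal fluorescence with a weak band goes down as "impaired in vitro." I won't mark any residue dispensable until I have seen its gel.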